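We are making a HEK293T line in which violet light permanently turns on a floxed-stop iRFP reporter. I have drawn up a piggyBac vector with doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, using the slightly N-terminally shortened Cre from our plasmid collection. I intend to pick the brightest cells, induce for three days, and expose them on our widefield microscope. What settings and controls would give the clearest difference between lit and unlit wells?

A PhoCl molecule can change colour without its cargo becoming an active recombinase. In stable inducible cells, the layout you have drawn can photoconvert well and leave the reporter off. It requires two separations, so if each happened independently a third of the time, only a ninth of the Cre would come free. Missing N-terminal residues might also contribute. The evidence is too thin to distinguish these causes, so address both, and include your original vector if you want to check it under your conditions.

1. Redraw the insert as Cre-PhoCl-ERT2-linker-ERT2, which matters more than any microscope setting. Restore full-length Cre, leave its N-terminus free, and use a flexible glycine-serine linker of roughly seven residues. Keep both ERT2 copies, because one alone leaks badly. They now leave together after a single cut.

2. Integrate the vector, induce, and collect low and high expressers by green fluorescence. Only then install the iRFP reporter, or the sorting induction could trip it. The brightest cells will probably have the most background.

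3. Shorten induction to 24 hours and test doxycycline across 2-10 nM. Wash it away and go straight to the microscope, as the fusion is gone in about a day.

4. Deliver 405 nm light at 0.5 mW/mm² for 30 seconds, three times, at four-hour intervals. Tune exposure from images taken at once, because the red signal lasts only minutes.

5. Include wells given neither treatment, light alone, doxycycline alone and both. Wait five to six days before counting iRFP-positive cells, since early counts miss some leak.

6. Compute (both − neither)/(doxycycline alone − neither). Take the best ratio that leaves a workable number of switched cells. Some dark switching will persist, and high expressers may give only about twofold contrast.

7. If iRFP stays off, confirm that constitutive Cre activates it. Then probe nuclear and cytoplasmic extracts for Cre. A nuclear band around 137 kDa points to uncleaved protein leaking in, whereas a smaller one appearing after exposure points to release.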